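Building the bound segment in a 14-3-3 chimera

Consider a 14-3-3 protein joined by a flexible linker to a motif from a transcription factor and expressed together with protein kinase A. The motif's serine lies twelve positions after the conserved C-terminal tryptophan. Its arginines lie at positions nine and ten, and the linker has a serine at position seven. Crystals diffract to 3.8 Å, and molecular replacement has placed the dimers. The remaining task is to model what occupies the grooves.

At resolutions worse than about 3.5 Å, side chains reveal little, and a phosphate in the pocket looks much the same whichever residue carries it. Copying a known complex can therefore get both register and direction wrong. Here, serine seven resembles a normal site when read backwards, so it may be phosphorylated and bind in reverse. The best guide is its connection to the folded domain.

1. List every serine and threonine in the tail, noting arginines two or three positions away on either side.
2. Calculate maps before adding peptide. An isolated peak could be sulfate from the crystallization solution.
3. Locate the conserved tryptophan in all nearby subunits, including symmetry mates, because tails often reach another dimer.
4. Measure from each tryptophan's alpha carbon to the bound residue's. The maximum reach over n positions is roughly 3.5 × n Å, or about 25 Å for serine seven and 42 Å for serine twelve. A distance of 30 Å would exclude seven from that subunit, while 18 Å would exclude neither.
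5. Trace the connecting density, count the residues it holds, and note which end of the groove it enters. This step carries the most weight. A continuous path with room for only seven residues points to the linker.
6. Build each feasible candidate in both directions and refine identically. Compare omit density, connectivity, geometry and bulky side chains separately for each groove.
7. Determine phosphate number and location by mass spectrometry, remembering that modification does not prove binding. Better still, replace the linker serine with glycine or alanine and see whether the density changes. Keep serine and threonine out of future linkers.

If the alternatives remain indistinguishable, model only the supported backbone and phosphate, and report the assignment as ambiguous. Evidence for reversed binding is limited and its frequency is unknown, so a strong consensus motif remains a sensible first hypothesis.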